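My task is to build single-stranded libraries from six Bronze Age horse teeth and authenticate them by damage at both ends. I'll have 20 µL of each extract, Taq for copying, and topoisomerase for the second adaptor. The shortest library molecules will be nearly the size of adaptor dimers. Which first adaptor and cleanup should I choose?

If I destroy a contaminant in the sample's own tube, anything else susceptible goes with it, and I'll undercount it without knowing. EDTA does that to cyanobacterial membranes: added to detach part of one enzyme, it takes the light-gathering antennae as well.

A uracil adaptor digested with uracil-DNA glycosylase and APE 1 would likewise cost me deaminated cytosines. In this protocol the 3′ C-to-T signal disappears, even with copying first. The 5′ signal stays, which is unexplained, and yield and mapping give no warning. Good teeth could fail authentication.

So I'll omit the enzymes and replace the uracil with a dSpacer, a stable abasic analogue, in a short, HPLC-purified, 5′-phosphorylated adaptor. Fill-in will be five minutes at 72°C, followed by uracil-tolerant PCR. Since dSpacer controls dimers less well with very little DNA, I'll find its limit with dilutions and a blank.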